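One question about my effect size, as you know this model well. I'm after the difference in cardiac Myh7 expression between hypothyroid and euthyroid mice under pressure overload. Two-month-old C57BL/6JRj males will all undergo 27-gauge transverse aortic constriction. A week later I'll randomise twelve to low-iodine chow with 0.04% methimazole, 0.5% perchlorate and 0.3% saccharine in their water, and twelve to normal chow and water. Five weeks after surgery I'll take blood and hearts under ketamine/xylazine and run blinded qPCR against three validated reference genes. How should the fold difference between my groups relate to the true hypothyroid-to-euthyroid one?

We are taking a regimen normally used in otherwise healthy rodents and applying it to banded mice, so we need the controls to stay euthyroid and the treated animals to become hypothyroid in time. Surgery can lower circulating T3 and T4, but that usually resolves within days, and we sample at five weeks. To compress our ratio appreciably, controls would need sustained, marked suppression. That is plausible in an occasional decompensated mouse, but unlikely across a 27-gauge C57BL/6J group. Meanwhile, four weeks of methimazole, perchlorate and low iodine should deplete hormone stores, which the terminal blood can confirm.

We also rely on Myh7 having room to rise, since banding already induces it. Adult mouse ventricle starts with very little, and pressure overload produces only a partial switch, so removing thyroid hormone should drive it considerably further. The raised baseline may make our fold difference smaller than in unbanded mice, but that baseline belongs in the quantity you asked for.

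We should therefore expect the measured fold difference to approximate the true hypothyroid-to-euthyroid difference under pressure overload, with Myh7 higher in the treated group and no substantial bias in either direction.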